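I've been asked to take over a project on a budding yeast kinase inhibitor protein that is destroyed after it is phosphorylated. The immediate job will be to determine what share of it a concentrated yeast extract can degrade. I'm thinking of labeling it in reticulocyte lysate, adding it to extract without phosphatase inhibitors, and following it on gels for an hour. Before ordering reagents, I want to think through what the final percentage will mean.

The lysate could modify my protein before the assay begins. It does phosphorylate mouse Myf5, which mitotic Xenopus egg extract then degrades less completely than phosphatase-treated Myf5. Whether anything similar applies to my yeast system is an open question. If so, one untreated curve would partly reflect the lysate. Because phosphorylation drives my protein's turnover, I should check for a change either way.

I'll order agarose-bound alkaline phosphatase and plain beads. From one translation, I'll keep a third untreated and incubate a third with each kind of bead for 30 minutes at 37°C, using enough enzyme to reach the fastest band. Everything then goes through desalting spin columns in 20 mM Tris-HCl, pH 7.5.

I'll combine 2 µL of each with 18 µL of the same extract at 25°C, normalize summed bands to time zero, and compare rates and endpoints across repeats.

Agreement means I can use untreated substrate. If plain beads matter, I'll judge the enzyme against them. If only the enzyme matters, I'll report treated and untreated percentages together.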